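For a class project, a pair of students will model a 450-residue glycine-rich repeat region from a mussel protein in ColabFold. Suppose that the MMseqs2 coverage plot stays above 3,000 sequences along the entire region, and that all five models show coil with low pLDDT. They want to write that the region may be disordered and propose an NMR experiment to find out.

Question 1. When would predicted coil in such repeats call for a different sequence search?

It would do so when hardly any sequences align to the repeats. This happens in the first repeat domain of Bombyx mori fibroin heavy chain, where MMseqs2 leads to coil and a much deeper Jackhmmer alignment leads to a consistent, low-confidence fold. Coil from a nearly empty alignment says nothing about disorder.

Question 2. Do these students need to repeat their search?

They do not. Their plot shows more than 3,000 sequences across the whole region, so the depth belongs to the repeats themselves. The purpose of switching to Jackhmmer would be to fill a gap in coverage, and they have none. MMseqs2 is a sensible choice here.

Question 3. What should their report conclude?

Coil that persists with deep coverage needs some other explanation, and real disorder is a reasonable candidate. Their wording suits evidence that comes from a prediction. They should state the search method, depth and pLDDT, write that the region may be disordered, and propose the NMR experiment as planned.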